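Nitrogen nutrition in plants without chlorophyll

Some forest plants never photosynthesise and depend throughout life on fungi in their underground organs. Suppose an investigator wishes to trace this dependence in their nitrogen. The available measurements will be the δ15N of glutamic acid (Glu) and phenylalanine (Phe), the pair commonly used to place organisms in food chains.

In such plants, both compounds typically lie some 10‰ above local autotroph values. The trophic position equation rests on their difference, so it removes this shared offset and suggests an ordinary producer.

Instead, gather fungus-free shoots and several autotrophs from each of a series of 2 × 2 m plots. Calculate ε = δ15N(shoot) − mean δ15N(plot autotrophs) for each compound. Enrichment of both well beyond reference variation agrees with a fungal source, although it leaves the form of nitrogen received unresolved. Base the interpretation on these two ε values.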